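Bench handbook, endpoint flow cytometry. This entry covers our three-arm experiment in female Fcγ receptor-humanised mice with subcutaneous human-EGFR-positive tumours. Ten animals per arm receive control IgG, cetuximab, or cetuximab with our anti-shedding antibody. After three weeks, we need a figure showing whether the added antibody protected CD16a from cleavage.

Surface CD16a reflects synthesis and internalisation as well as cleavage, which probably explains why tumour NK cells and macrophages can stain lower despite effective blockade.

1. Sample blood, because its NK cells show a cetuximab-induced loss that blockade prevents.
2. Stain cold with a non-competing CD16 clone, so bound blocker cannot mask the receptor.
3. Calculate the CD16a⁺ percentage of live CD45⁺CD3⁻NK1.1⁺ cells, so cells that have shed still count.
4. Confirm that cetuximab falls below control, then that the combination exceeds cetuximab, because rescue requires loss. Pilot this, since evidence comes from one model.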